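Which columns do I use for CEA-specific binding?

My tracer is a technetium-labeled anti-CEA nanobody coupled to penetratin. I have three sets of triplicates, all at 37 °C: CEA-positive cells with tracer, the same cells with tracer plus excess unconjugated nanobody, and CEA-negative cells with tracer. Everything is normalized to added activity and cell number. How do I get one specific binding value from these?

You need a fourth column: negative cells plus blocker. Unconjugated nanobody may suppress some of a penetratin conjugate's CEA-independent binding, so the difference between your first two columns is neither necessarily specific nor a dependable minimum. Your third column shows the background, but not how much of it is displaceable.

Rerun all four together and calculate:

Specific = (positive − positive blocked) − (negative − negative blocked).

Support for this formula is still thin, so show all four values. If the second bracket is zero within error, the usual subtraction is fine.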